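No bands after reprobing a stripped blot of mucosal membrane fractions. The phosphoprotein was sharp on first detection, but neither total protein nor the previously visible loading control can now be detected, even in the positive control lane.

Stripping most likely removed the protein, since the loading control vanished too. Stain the membrane with Ponceau S to check, first rewetting it in methanol if it is dried PVDF.

If the lanes are still there, suspect leftover stripping buffer or failed detection. Mix a little secondary with ECL to confirm it glows, and check that it matches the primary's species. Then wash the membrane six times for five minutes in TBST, reblock and probe the loading control with fresh antibodies.

If the lanes are blank, run duplicate gels for phospho and total protein, or use two-color fluorescence with primaries from different species. Should limited sample force you to strip again, use PVDF and two 10-minute incubations in mild glycine stripping buffer (pH 2.2) at room temperature.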